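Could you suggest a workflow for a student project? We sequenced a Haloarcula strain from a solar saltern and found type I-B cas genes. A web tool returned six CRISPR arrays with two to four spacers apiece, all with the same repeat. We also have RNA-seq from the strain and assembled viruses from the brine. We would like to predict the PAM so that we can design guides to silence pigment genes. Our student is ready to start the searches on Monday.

Have your student spend the first hour comparing the spacers with each other. In arrays this small, the tool can mistake the edge of the repeat for part of each spacer. Getting the same repeat six times does not exclude this, because the same mistake can recur. There is little evidence on how often it happens, but your own sequences will show it.

It matters because k extra bases bring about 0.75k extra mismatches, so a strict search loses real targets. Extra bases at the 5′ end also occupy the PAM's position in the alignment, and enlarging the flanks will never reveal it. Here is my plan.

First, export each array with the DNA around it, confirm that they form one repeat family, and orient them with your RNA-seq if it is stranded. Otherwise, use a characterized haloarchaeal repeat.

Second, make two stacks of the nonidentical spacers, one anchored at each end. For every column, divide the count of the most frequent base by the number of spacers. Look for consecutive terminal values near one, followed by a sharp drop. The number of columns before the drop is k. Ignore a solitary conserved base.

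Third, reassign those k bases to the neighboring repeat throughout, and grow the outermost repeat by k even if it differs there. Check that repeats lying between spacers match one another and any characterized relative. Skip the adjustment if spacer ends are mixed and repeats are full length.

Fourth, align the stretches separating nearby arrays, where eroded repeats may mark missed spacers.

Fifth, search the brine viruses and public plasmids, omitting CRISPR loci. Complete each alignment to full spacer length before filtering, collect ten bases on each side from the spacer-matching strand, drop duplicates, and make two logos.

Expect a motif directly 5′ of the targets of several unrelated spacers. Revisit the boundaries if mismatches gather at one end, or the orientation if the motif is 3′. Please confirm it by interference before ordering all your guides.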